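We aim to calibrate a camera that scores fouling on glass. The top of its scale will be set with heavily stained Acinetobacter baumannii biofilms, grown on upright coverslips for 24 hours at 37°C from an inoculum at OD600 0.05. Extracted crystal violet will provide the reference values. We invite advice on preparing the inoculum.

The proposal fixes how many organisms enter the assay but leaves their previous day open, and prior conditions often persist in performance. For unknown reasons, C57BL/6J mice housed alone before watching others learn a fear go on to learn it less well than group-housed observers.

Here the housing is the starter culture, and a routine shaken one would leave your scale short of heavy fouling. Static A. baumannii starters give much more stained biomass on glass than shaken ones, even after dilution to the same OD.

Specify a fresh colony in low-salt LB, held unshaken at 37°C for about 24 hours. Mix at harvest and dilute directly to 0.05, with no shaken subculture. Confirm the gain for your strain against shaken starters, using three independent cultures each.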